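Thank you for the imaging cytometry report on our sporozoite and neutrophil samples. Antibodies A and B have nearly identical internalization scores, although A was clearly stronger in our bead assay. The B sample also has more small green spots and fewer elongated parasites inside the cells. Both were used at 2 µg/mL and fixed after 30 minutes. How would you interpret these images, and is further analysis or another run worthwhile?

My best reading is that both antibodies drive uptake well at 2 µg/mL, and that this condition can't rank them. If they are potent anti-CSP antibodies, that dose is probably saturating, since these can drive strong sporozoite uptake at low ng/mL concentrations, far below what beads need. The standard internalization score also measures how much of the green signal lies inside the cell, rather than how many parasites were taken up, so similar scores don't contradict the bead result.

The small spots in B have three plausible explanations:

- They are most likely parasites being digested. B could cause earlier uptake or faster breakdown, but one time point can't separate these or demonstrate killing.
- They could be shed surface material or fragments taken up from outside, since antibodies can make sporozoites shed their coat, and some kill them directly at this dose. Shed coat is more plausible with a surface label than with cytoplasmic GFP.
- They could be rounded or end-on parasites, or debris that was more abundant in that tube.

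Further analysis is worthwhile, because it needs no new samples. In focused, single neutrophils, compare the percentage containing parasite signal, total green intensity per positive cell, and spot count, area and aspect ratio. Use identical masks, set thresholds on the controls, and score about 100 positive cells per sample blind. More spots with similar or lower total intensity would fit fragmentation, whereas more spots with higher intensity would suggest greater uptake. Count elongated parasites separately so that fragments aren't scored as extra ingestion events.

I'd also do one more run if you need to rank the antibodies. Titrate both in fivefold steps from 125 to 0.04 ng/mL at 15 minutes, extending upward if uptake is still rising at the top. Add a 5, 15, 30 and 60 minute time course at 2 µg/mL and at 25 ng/mL, where direct damage is less likely. Include isotype and cytochalasin D controls, parasites with antibody but no neutrophils (checking their viability), and an external parasite stain without permeabilization. Elongated forms giving way to spots would support digestion, while spots appearing without neutrophils would indicate shedding or direct damage. Confirm any difference in three donors, and use a hepatocyte infection assay if you want to claim killing.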